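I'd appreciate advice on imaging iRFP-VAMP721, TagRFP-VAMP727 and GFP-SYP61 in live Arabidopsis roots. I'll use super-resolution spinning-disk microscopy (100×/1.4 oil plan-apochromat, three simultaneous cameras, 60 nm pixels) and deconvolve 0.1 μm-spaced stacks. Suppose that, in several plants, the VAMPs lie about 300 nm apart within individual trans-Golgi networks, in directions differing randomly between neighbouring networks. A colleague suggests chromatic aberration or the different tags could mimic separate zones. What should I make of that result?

The directions of the offsets are the most useful evidence here. Chromatic aberration and camera misregistration displace one channel relative to another either uniformly or in a pattern that changes smoothly across the field and with depth. Neighbouring networks would therefore show nearly the same shift, whereas yours point in unrelated directions. The size also counts against an optical explanation: 300 nm is five pixels, while residual lateral colour error with an aligned plan-apochromat system is typically, as a rough figure, tens of nanometres. Axial error can be larger, but it too would be shared by neighbours. Because the cameras record simultaneously, movement between colour exposures cannot supply the random offsets either.

The tags are only a few nanometres across, so their physical reach is roughly a hundredth of the separation. To produce this pattern, they would have to redirect the proteins into different membrane domains. Tags can disturb trafficking, but N-terminal fusions are the usual way of labelling these SNAREs and leave the C-terminal membrane anchor intact. With both proteins still reaching the SYP61-labelled network, nothing you describe points to mistargeting.

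I would take the result as good evidence that VAMP721 and VAMP727 are enriched in distinct zones of the same trans-Golgi network. That fits their sorting towards the secretory and vacuolar routes, respectively. Report the distances and directions for each plant, since those answer your colleague's optical objection directly.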